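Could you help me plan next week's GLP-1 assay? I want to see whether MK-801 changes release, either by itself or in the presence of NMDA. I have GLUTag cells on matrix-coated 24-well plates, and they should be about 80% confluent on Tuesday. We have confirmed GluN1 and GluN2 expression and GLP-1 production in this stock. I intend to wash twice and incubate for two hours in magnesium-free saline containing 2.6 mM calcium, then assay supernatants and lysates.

Magnesium-free saline is a concern with established primary crypt cultures, which can detach rapidly in it. You are using GLUTag cells, which keep normal viability and basal secretion without Mg²⁺. Go ahead with your buffer, since it relieves the channel block just as you intend.

Set up vehicle, NMDA, MK-801, and NMDA plus MK-801 in replicate wells, with the same solvent concentration throughout. Add forskolin/IBMX wells as a positive control. Include 1 mM glucose and 0.1% fatty-acid-free BSA, and run the first plates at both 10 and 300 µM glycine, because the antagonist's effect can depend on the co-agonist level. Give each glycine level its own vehicle control.

After the two hours, collect the supernatants, spin them briefly and lyse the cells, with your ordinary look under the microscope beforehand. Calculate release from hormone amounts as 100 × supernatant / (supernatant + lysate).

Repeat on independent passages and use two-sided tests, because blocking these receptors can increase GLP-1 release. If MK-801 has an effect, GluN1 knockdown is a good check of its specificity.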